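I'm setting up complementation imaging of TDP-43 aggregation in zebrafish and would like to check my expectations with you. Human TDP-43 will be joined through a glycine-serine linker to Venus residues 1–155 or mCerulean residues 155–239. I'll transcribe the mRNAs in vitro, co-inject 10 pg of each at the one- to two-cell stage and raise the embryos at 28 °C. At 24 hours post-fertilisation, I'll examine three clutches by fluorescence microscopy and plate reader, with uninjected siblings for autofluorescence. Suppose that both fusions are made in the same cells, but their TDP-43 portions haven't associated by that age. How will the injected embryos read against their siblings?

Let's imagine that we see fluorescence and wrongly call it aggregation. The step our uninjected siblings cannot check is the fluorescent halves finding each other unaided. These fragments can do that, and assembly is essentially irreversible, so chance encounters accumulate. What matters is whether enough accumulate at our dose.

Ten picograms of a roughly 2 kb transcript is about ten million copies, eventually shared among tens of thousands of cells. If we allow a few hundred proteins per transcript, we get very roughly tens to a hundred or so nanomolar, before degradation. Even an intact fluorescent protein would give a modest signal from that dose at 24 hours. Unassisted assembly depends on the product of the two concentrations, so its initial rate is around a hundredfold lower than with 100 pg of each. We would need a substantial share of the fragments to assemble and mature to stand clear of yolk autofluorescence, especially in a plate reader, and a small share is more likely.

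We should also allow for TDP-43 concentrating both halves in nuclei. That raises encounter rates and could give faint nuclear fluorescence under sensitive imaging, particularly in cells that inherited extra mRNA. It is less likely to brighten the whole embryo appreciably.

So, if the TDP-43 portions have not associated, we expect injected embryos to read at or close to their siblings, with no convincing plate-reader increase or bright puncta. Our estimate is rough, so we would compare any faint signal with a dose-matched, non-interacting nuclear pair before assigning it to TDP-43. A known interacting pair at 10 pg each would confirm that we could have detected association had it occurred.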